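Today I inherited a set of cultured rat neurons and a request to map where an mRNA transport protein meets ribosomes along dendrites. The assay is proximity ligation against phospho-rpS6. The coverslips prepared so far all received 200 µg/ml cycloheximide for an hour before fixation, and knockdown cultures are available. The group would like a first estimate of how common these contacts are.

A quick count could badly underestimate the contacts. Prolonged, strong cycloheximide, like emetine, can stall ribosomes yet lose their partners, alongside eIF2α phosphorylation that signals initiation arrest. I will repeat with 100 µg/ml for 15 minutes at 37 °C, fix promptly and include vehicle. I will trust that treatment only if (treated − knockdown)/(vehicle − knockdown), in dots per cell, is near one and blots show baseline phosphorylated over total eIF2α. Failing that, I will reduce or omit it. Evidence comes from one HeLa protein, so neurons need this check.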